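Switching something off usually means turning it down, and what is left can be enough to do the job.

Take neuroscientists mapping a neuron's inputs. They use a genetic switch so that only selected cells make the receptor for a tracer. But the switch leaks, and apparently a trace of receptor suffices. Nearby cells take up tracer directly and pass for inputs.

Or take calcium channels with a disabling mutation in the pore. The usual entry assay goes flat, yet the cells go on producing calcium spikes, probably fed by an influx too small to see. Delete the channels outright and the spikes soon stop. In each case, you need a separate control to learn what "off" amounts to.

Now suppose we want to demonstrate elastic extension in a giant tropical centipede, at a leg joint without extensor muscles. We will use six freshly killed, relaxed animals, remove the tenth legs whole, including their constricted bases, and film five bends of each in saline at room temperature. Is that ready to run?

Ask yourselves what we are treating as zero without having measured it. It's pressure, and any that remains will do its work under another name. Removing the leg is our pore mutation: it stops the obvious supply. Hemolymph held behind the constriction would be our unseen influx. And its push, like those falsely labelled neurons, would inflate the very thing we came to measure.

Will that happen? The analogy can't tell you. A detached spirostreptid millipede leg springs back quickly, probably because its narrow basal segment, the coxa, traps fluid that bending pressurizes. A stone centipede leg is about as quick, but has an elastic membrane.

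So we need three more stages, with matching bends. Remove the coxa, and take abrupt slowing as a sign of internal pressure. Then cut halfway along the segments flanking the joint, leaving them open, which is our equivalent of deleting the channels. If it still extends fast, we have evidence for elasticity, and we finish by cutting the ventral membrane, hinge intact, to see whether the recoil disappears.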